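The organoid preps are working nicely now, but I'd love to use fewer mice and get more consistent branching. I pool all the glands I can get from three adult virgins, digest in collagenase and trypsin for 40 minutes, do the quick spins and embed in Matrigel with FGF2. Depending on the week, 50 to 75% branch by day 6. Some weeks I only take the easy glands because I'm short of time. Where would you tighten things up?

I'd start by taking the same glands every time. Your shortcut changes both yield and the mix of tissue, which may contribute to the variation. Collecting pairs 3, 4 and 5 from two mice is a reasonable starting point, removing the inguinal lymph nodes and trimming muscle from the thoracic glands. On busy weeks, do a smaller experiment with the same gland set from one mouse.

- Keep the strain constant and the age within about 8 to 12 weeks, and record estrous stage.
- Standardize mincing, shaking and digest volume per gram. Check at 30 minutes and stop when you see clean duct fragments, since overdigestion strips myoepithelium.
- Coat tubes and tips with 2.5% BSA, because sticking loses a lot of organoids. Redisperse and respin the fat layer to recover more.
- Use DNase before three or four quick spins, then count and plate about one to two organoids per microliter of gel.
- Reserve one lot of growth factor reduced Matrigel, and use single-use FGF2 aliquots at 2.5 nM.
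- Score blind at a fixed time, defining branching as three or more buds and excluding organoids touching the plastic.

Your 50 to 75% is respectable, so change things gradually and log yield per mouse to see how few you need. If variation persists, split one prep across two Matrigel lots and old and fresh FGF2.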